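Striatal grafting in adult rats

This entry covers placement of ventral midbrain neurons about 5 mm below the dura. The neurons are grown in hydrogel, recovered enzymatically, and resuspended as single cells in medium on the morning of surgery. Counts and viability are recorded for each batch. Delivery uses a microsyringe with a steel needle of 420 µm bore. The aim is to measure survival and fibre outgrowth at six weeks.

The standard approach is an open needle, whose weakness is that tissue can enter during descent and crush a soft, preorganised graft. That calls for a tear-open sheath when an implant has architecture to lose, such as axons grown along a column. These neurons are delivered in suspension, so there is no such architecture. Use the open needle as usual, because a sheath would widen the wound needlessly.

1. Mix the cells gently just before loading, since settling makes doses uneven.
2. Fill the syringe without bubbles and confirm flow, since trapped air makes the delivered volume unreliable.
3. Open the dura and lower the needle slowly to the coordinates, which limits dimpling of the surface.
4. Inject the approved volume slowly, so the tissue can accommodate the fluid.
5. Wait several minutes and withdraw gradually to reduce backflow along the track.
6. Recheck viability in the leftover cells to detect any decline during the session.
7. At six weeks, count neurons and measure outgrowth in ordinary serial sections, as there is no column to keep whole.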